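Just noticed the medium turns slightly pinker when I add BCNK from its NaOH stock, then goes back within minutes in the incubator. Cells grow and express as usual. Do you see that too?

That's normal and expected with an alkaline stock. The NaOH briefly raises the pH, turning the phenol red pinker, and the bicarbonate buffer settles back as it equilibrates with the incubator's CO2. Since the color recovers within minutes and your cells grow and express as usual, there's no need to change anything.

If you move to higher doses or sensitive cells such as neurons, dilute the stock about 1:4 in 1 M HEPES (pH 7.2 to 7.4) just before use, or premix it into medium and let that equilibrate first. Keep the stored stock alkaline so that the BCNK stays dissolved.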